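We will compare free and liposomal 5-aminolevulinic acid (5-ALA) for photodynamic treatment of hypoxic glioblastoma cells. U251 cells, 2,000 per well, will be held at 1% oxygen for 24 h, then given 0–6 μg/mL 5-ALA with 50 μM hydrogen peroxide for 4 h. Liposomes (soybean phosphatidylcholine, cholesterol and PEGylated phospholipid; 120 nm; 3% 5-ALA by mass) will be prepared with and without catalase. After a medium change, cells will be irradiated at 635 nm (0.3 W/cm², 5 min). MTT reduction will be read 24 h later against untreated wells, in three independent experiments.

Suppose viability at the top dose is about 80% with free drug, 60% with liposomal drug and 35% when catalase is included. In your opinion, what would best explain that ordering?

MTT reports total reducing activity, so I need to ask what could lower it without photodynamic killing. At 3% loading, the top dose brings roughly 200 μg/mL lipid. To explain 80% falling to 60%, that lipid would have to remove a quarter of the signal, which seems unlikely for four hours with these bland, non-cationic lipids. Nor would it explain 35%, since both formulations share the carrier.

Could peroxide or light be responsible? Either might contribute to the loss against untreated wells, but all three arms receive both. If no photosensitizer formed, I would expect similar values, with catalase protecting against peroxide. Instead, catalase increases killing.

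I also wonder about oxygen timing. The added peroxide yields at most 25 μM oxygen, against roughly 10 μM in these hypoxic cultures, but that won't outlast the medium change. It could assist oxygen-dependent protoporphyrin IX synthesis earlier, while any benefit during illumination would require internalized catalase acting on cellular peroxide.

My best explanation is that liposomes improve uptake of hydrophilic 5-ALA, producing more protoporphyrin IX, and catalase further strengthens photodynamic killing by easing oxygen limitation. The ordering alone doesn't tell me at which stage that oxygen helps.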